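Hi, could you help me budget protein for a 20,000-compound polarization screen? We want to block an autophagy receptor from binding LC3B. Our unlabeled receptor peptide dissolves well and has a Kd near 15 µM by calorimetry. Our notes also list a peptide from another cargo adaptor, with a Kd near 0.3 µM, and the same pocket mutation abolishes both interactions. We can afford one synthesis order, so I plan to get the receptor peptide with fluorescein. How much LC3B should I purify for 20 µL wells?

Change the order before budgeting. Your receptor peptide would need about 15 µM protein for half binding, making inhibitors look weaker, and fluorescein could make it insoluble. Label the tighter adaptor peptide, keeping its proven boundaries, and order yours unlabeled.

Check the tracer's solubility and measure its Kd by polarization. Half binding needs protein equal to Kd plus half the tracer concentration. If the affinity holds, budget about 140 nmol, plus controls and dead volume. Before screening, require your unlabeled peptide to displace the tracer, and afterward confirm hits against the receptor itself.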